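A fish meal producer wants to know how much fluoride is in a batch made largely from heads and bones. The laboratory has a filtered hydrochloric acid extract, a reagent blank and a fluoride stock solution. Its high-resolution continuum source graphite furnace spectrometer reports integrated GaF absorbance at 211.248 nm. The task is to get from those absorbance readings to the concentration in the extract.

Each reading has three sources, so write

A_sample = A_blank + k(T)r(T)c + P(T).

Here c is fluoride concentration, T is vaporization temperature, k is sensitivity in water, r is the fraction of that sensitivity retained in the matrix, and P is overlapping absorption caused by phosphate. Aqueous calibration returns rc + P/k, which is reliable only when r is near one and P is negligible.

Temperature controls all three quantities. The sensitivity k rises steeply until about 1200 °C and then declines slowly. With moderate calcium, r is near one at 1300 °C but roughly 0.8 at 1600 °C, probably because atomized calcium forms CaF, whose bond rivals that of GaF (527 versus 577 kJ/mol). P grows with heat. Firing hotter to release fluoride from bone salts therefore worsens both errors without improving sensitivity.

An addition at equal dilution gives A_spiked − A_sample = kr × c_added. Hence, when P is negligible,

c = c_added × (A_sample − A_blank)/(A_spiked − A_sample).

Any remaining overlap inflates this result by P/(kr). The procedure follows from these relations.

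1. Secure efficient GaF formation by pretreating palladium–zirconium modifier (5 µg palladium) and 30 µg gallium on a zirconium-coated platform at 1100 °C. Once it cools, introduce 6 µL of extract, a second 30 µg of gallium and 20 µg sodium acetate.

2. Retain fluorine by pyrolyzing near 500 °C, never above 700 °C.

3. Map standard and extract signals across 1000–1600 °C and choose a temperature slightly beyond the peak, usually 1300 °C. The values given for r are thinly supported, so measure recovery with and without your calcium and phosphate loads.

4. Bring c toward 0.1 mg/L, add 0.1 mg/L to a matching portion, and remain below about 0.4 mg/L. Remeasure blanks regularly.

5. Verify excess gallium from its line near 211.20 nm. Reduce persistent phosphate structure by dilution, as far as a blank near 0.03 mg/L permits.

6. Apply the formula and dilution factor. An electrode reading after identical extraction provides a check, provided the fluorine is present as fluoride.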